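One ångström above the centre of a carbon ring, chemists calculate magnetic shielding to decide whether the ring is aromatic. For some excited molecules, one method says aromatic, another antiaromatic, and a third neither. The cause is unsettled, and a calculation's internal spin diagnostic can look perfectly healthy while its label misleads.

Neuroscientists ask which layer of an artificial network best resembles a region of auditory cortex. They get the same answer from new listeners, and then a different one from a new metric, because one metric reweights the network's features and the other doesn't. No mechanism links these cases, but in each, the checks stayed inside the very choice that shaped the answer.

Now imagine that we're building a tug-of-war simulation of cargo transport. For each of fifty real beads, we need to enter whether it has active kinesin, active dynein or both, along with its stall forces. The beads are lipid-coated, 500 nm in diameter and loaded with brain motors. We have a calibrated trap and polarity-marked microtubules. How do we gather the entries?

Ask what corresponds to the method or the metric. It's the orientation in which the bead lands. Successive stalls are your new listeners, agreeing nicely under the same conditions. Over nine-tenths of the surface is out of reach, and attached motors and the nearby glass probably keep it so. You would fill the simulation with one-motor cargoes, and remove most of the contests you meant to study.

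So read a run of one-way stalls as a report on the motors engaged in that orientation alone. Give the bead about 45 seconds to act, and take several stalls. Lift it, release it briefly to tumble with the trap off, and return it to the same microtubule. The neuroscientist keeps only what the metrics agree on, but you keep every motor that any placement clearly reveals. Estimate the plus-ward probability p from first placements, and repeat until pⁿ + (1−p)ⁿ falls below 5%, where n counts active placements, assumed independent, however many stalls each contains.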